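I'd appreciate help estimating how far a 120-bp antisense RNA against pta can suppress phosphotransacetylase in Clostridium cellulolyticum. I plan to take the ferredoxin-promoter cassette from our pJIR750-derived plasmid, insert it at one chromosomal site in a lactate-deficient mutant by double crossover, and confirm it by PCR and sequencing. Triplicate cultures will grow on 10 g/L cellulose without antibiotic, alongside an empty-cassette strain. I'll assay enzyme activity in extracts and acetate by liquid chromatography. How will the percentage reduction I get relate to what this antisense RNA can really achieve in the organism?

An antisense RNA works by pairing with its target mRNA, blocking translation or promoting decay. It is generally used up or tied up in the process, so suppression depends strongly on how much antisense is present relative to the target. The pta transcript serves a major fermentation pathway and is likely to be fairly abundant.

A pJIR750-derived plasmid carries the cassette in multiple copies, whereas your integration leaves one per chromosome. With the same promoter, you should expect less antisense RNA, plausibly severalfold less. The ferredoxin promoter is strong, but you cannot assume that one copy saturates the target. Integration gives you stability without antibiotic, probably at some cost in knockdown.

Your percentage will therefore be a valid measure of this single-copy construct at this site, and will probably underestimate what the antisense RNA can achieve. A weak result would not show that the sequence is ineffective. Acetate may fall even less than enzyme activity, because the remaining enzyme can still carry much of the flux.

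To approach the limit, compare the integrant with the plasmid version and with a stronger or tandem-promoter integrant, each against its matched empty control. Measure antisense abundance by strand-specific RT-qPCR alongside enzyme activity. If suppression levels off while antisense keeps rising, that plateau is your estimate of the maximum.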